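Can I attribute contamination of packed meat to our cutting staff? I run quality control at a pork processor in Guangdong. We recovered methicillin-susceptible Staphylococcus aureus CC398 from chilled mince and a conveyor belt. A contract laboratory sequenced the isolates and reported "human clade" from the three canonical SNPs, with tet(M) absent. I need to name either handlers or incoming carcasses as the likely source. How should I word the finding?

For now, write "outside the classic livestock lineage, source undetermined". China has its own animal-adapted CC398 clade that the SNP test calls human. Its known members are mostly methicillin susceptible, so your results fit incoming carcasses as well as handlers.

Ask the contractor for a core-genome tree with recombination masked. Above all, it must include Chinese animal genomes, susceptible ones included, as well as regional worker and patient genomes and international references. Have them overlay host, resistance genes, any SCCmec, and scn, chp and sak.

If your isolates nest in a supported animal clade and lack a complete set of those three immune evasion genes, report regional livestock ancestry. The tetracycline gene to look for there is tet(L), often with erm(B) and aac(6')-aph(2''), but don't decide on one gene. If they nest among human isolates and retain immune evasion genes, report human-associated ancestry. Otherwise, leave them unresolved.

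Ancestry won't prove the route, because workers can carry animal strains. The clade's frequency is also uncertain, so compare isolates from arriving carcasses and staff before naming a source.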